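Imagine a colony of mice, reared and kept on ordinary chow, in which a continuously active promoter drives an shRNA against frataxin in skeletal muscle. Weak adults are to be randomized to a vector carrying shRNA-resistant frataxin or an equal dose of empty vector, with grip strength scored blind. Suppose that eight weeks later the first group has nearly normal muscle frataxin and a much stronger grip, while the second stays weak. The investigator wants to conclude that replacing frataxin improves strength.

**1. When does recovery in a frataxin knockdown mouse fail to show that the protein is responsible?**

It fails when recovery follows the end of doxycycline treatment, since that one step both releases the knockdown and takes away a drug. Adults with body-wide inducible knockdown can regain weight and motor ability with very little frataxin in brain, heart or muscle. This finding varies among laboratories, which is why people using that design should blot their own animals' affected tissues and compare withdrawal with restoration on the drug.

**2. Does that difficulty arise in this colony?**

No. The shRNA is always active and the mice eat ordinary chow, so there is no inducing drug to take away. Knockdown continues in both groups, and both receive the same amount of vector. Randomization leaves the frataxin gene as the only systematic difference.

**3. What should the investigator do with the result?**

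She should compare grip strength between the groups as usual, adjusting for starting strength. She should then report the difference with its confidence interval and state that replacing frataxin improves strength in these mice.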